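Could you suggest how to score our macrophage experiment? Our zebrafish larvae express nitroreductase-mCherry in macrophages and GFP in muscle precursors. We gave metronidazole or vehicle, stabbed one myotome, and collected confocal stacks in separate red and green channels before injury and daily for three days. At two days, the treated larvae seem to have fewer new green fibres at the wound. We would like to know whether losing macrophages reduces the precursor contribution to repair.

You can count the new green fibres in the usual way. Such counts become misleading when the ablated cells contain the fluorophore used to score repair. Injured fibres can then light up briefly without any fusion, probably by taking in protein from the dying cells. Your dying macrophages contain mCherry, whereas you score GFP from precursors that were not targeted, so the ablation supplies no green label.

First, confirm depletion by counting intact macrophages against vehicle larvae. Next, match each wounded myotome to its pre-injury stack and set aside fibres that were already green. Count those that have gained GFP on each day, with the scorer blind to treatment and the same threshold throughout. Compare groups using the larva as the replicate, and check that the wounds were of similar size, since larger ones heal more slowly.

If the deficit holds, it supports a reduced precursor contribution after macrophage ablation. The third day will help show whether the treated larvae are catching up. You need no additional exclusion for released fluorophore.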